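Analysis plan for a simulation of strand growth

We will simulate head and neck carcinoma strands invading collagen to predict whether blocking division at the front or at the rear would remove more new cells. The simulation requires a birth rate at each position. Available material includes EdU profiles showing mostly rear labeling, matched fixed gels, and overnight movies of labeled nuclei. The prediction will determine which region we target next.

Birth rates will come from divisions per cell-hour, assigned to the position where each mitosis occurs. Rates based on EdU could select the wrong target, because cells may replicate behind and travel forward in G2, making the least labeled position the most frequently dividing. Two-color FUCCI is unsuitable because it combines those phases.

Findings on this drift vary among laboratories, so we will test it before including it. In fixed gels, we will calculate G2/S by rank, defining G2 by cytoplasmic cyclin B1 without phospho-histone H3. A tipward increase will count as support. We will also align about a hundred tracks backward from division and average signed velocity relative to the tip, since random motion dominates single tracks.

Each phase will follow ∂ρ/∂t = D∂²ρ/∂x² − ∂(Vρ)/∂x + entry − exit, where ρ is its fraction and x is distance from the tip. Tracks will supply diffusivity D and velocity V, including any negative G2 component. Phase durations will set transitions, cycle entry will be fitted to EdU, and each mitosis will yield two cells. We will simulate blockade only once predicted mitoses match those observed.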